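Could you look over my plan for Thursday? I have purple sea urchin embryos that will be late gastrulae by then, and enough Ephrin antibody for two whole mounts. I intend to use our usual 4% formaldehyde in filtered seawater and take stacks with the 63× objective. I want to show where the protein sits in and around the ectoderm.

Change the fixative to PEM. Seawater formaldehyde gives persuasive ectodermal staining but loses the cytonemes, thin basal projections carrying most of the Ephrin signal. Methanol and ordinary buffered formaldehyde lose them too.

Drain the embryos well and fix for 20 minutes at room temperature in at least 20 volumes of fresh 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. These amounts are starting values, so confirm with phalloidin that projections survive before using your antibody. Wash gently, stain, and image at least 15 µm into the blastocoel.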